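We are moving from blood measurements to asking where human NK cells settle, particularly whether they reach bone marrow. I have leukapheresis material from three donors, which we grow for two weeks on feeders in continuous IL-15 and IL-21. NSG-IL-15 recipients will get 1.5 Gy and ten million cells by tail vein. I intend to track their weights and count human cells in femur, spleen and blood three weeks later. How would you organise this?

Tissue counts at three weeks come only from animals that get through the first few days. Freshly stimulated NK cells can make irradiated IL-15 transgenic mice lose weight within 24–48 hours, severely with some donors, so your original design could leave gaps in particular groups.

I would irradiate on culture day 10, keeping 1.5 Gy because your strain generally tolerates it. NOG-IL-15 mice would need a starting dose of 0.9 Gy. On day 12, wash each donor's cells into completely cytokine-free medium, leaving out IL-15 too. Inject ten million viable cells on day 14, after confirming that CD69 has dropped relative to cells kept in cytokines.

Those two quiet days can avert the weight loss, and blood and spleen engraftment should hold up. Their effect on marrow homing is unknown, however, so include an unrested comparison with daily weighing and clear humane endpoints.

This approach has little evidence behind it and has not worked uniformly across labs. Check weight and plasma human interferon-gamma in a small run with every donor, including radiation-only animals.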